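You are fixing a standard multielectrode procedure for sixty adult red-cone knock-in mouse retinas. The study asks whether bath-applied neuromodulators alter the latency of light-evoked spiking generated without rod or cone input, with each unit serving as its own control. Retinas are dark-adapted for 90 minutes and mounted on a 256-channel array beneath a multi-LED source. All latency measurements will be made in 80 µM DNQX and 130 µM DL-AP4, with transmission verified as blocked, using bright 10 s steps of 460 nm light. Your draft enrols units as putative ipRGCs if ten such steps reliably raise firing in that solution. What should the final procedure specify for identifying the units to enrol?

Start with what an enrolled unit has to do. It must fire in response to light when rods and cones cannot drive it, and do so consistently enough to have a measurable latency. DNQX blocks AMPA and kainate receptors, while DL-AP4 silences the ON bipolar response. An incomplete block could let ordinary ganglion cells through, but you are verifying the block, so melanopsin is the reasonable explanation for the responses that remain.

The red-cone knock-in and the multiple LEDs would let you design stimuli that change melanopsin excitation while holding cone excitation steady. That is useful when the circuit is intact. Here the drugs have already done the separating, and the lower contrast of such stimuli could lose weakly responding cells. A bright, ten-second step at 460 nm suits both melanopsin's sensitivity and its slowness.

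Next, consider whether a unit could respond without containing melanopsin. Some spiking amacrine cells receive ipRGC signals through gap junctions, which these drugs leave open. Their firing still arises without rod or cone input, however, so it falls within your question, and the word "putative" covers the uncertainty. A gap junction blocker could itself disturb excitability and timing.

Finally, it is tempting to demand a long delay or prolonged firing as extra proof. But ipRGC types differ in their kinetics, and latency is your outcome. Selecting slow units would narrow the sample and could make them seem faster on retesting by chance alone. Asking for a reliable increase over ten steps avoids selecting directly on latency and makes spontaneous fluctuations unlikely to qualify.

Keep your draft criterion. Enrol units as putative ipRGCs if ten bright, 10 s steps of 460 nm light reliably raise their firing in 80 µM DNQX and 130 µM DL-AP4, with transmission verified as blocked. I am confident that this study needs no further identification test.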